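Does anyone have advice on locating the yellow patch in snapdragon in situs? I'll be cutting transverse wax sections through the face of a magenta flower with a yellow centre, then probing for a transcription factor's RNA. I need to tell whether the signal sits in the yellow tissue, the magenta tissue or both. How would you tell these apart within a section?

Try the pigments themselves, while the sections are still in wax. Both are water-soluble, but in snapdragon they can come through embedding visibly and then be lost during dewaxing and the steps that follow. The evidence behind this is slight, but waiting for the finished slide could cost you your only view of them.

Photograph any yellow and magenta, write down which section each picture shows, and hybridize as normal. When the signal appears, go back to that section and read it with your picture as a guide to the coloured areas.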